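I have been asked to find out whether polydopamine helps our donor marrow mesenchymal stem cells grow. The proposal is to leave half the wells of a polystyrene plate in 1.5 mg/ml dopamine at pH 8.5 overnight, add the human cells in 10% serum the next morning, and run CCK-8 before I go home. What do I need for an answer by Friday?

My first problem is timing. That recipe gives a heavy coat, which by itself strengthens attachment while slowing division. Before I go home the coated wells should look better than bare plastic, yet at 24–72 hours they should look worse. I could report either a growth benefit or toxicity just by choosing when to read. Labs don't all get the same result, so I need to see the whole course in our cells.

I'll seed 3,000 cells per well, with separate plates for 6, 24 and 72 hours, each including uncoated wells. Every reading gets its cell-free blank subtracted and is divided by that hour's control. I also need DNA content for cell number.

Should both measures end low, I'll confirm with EdU and a dead-cell stain. Low signal with normal numbers would send me looking for interference or changed metabolism, and no drop in either would mean we don't have the deficit.

Since growth is the goal, I'll add a group coated at 0.1 mg/ml for half an hour and make that my default recommendation.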